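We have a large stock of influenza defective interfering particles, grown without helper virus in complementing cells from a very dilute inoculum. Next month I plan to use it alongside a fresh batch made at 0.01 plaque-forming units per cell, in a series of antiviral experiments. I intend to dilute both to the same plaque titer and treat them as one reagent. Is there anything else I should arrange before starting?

A quick match on titer could declare these stocks interchangeable when one is far weaker. With DI244 from PB2-supplying MDCK cells, production at 0.0001 plaque-forming units per cell gives ordinary titers but over tenfold less suppression in culture than production at 0.01. You should not assume your system is exempt.

First confirm that the fresh batch suppresses strongly, then compare both at equal plaque titer. In replicate, add 125 μL per million non-complementing cells, with medium alone as the control. Challenge with standard virus at a multiplicity of 0.01, since a heavy challenge conceals differences. Plaque the 24-hour supernatants on non-complementing cells.

If both suppress strongly and equally, with virus still countable, you can match these two by titer until the seed or process changes. If neither suppresses well, neither is cleared for use.

If the old stock is weaker by more than assay variation, you have learned that its titer misleads, though not why. In that case, replace it with material produced at 0.01, even if its defective RNA looks normal.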